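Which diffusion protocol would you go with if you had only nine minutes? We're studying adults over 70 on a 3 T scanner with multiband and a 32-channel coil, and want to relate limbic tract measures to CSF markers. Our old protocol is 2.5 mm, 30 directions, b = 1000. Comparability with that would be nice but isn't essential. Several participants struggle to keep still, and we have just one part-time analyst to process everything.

I'd go with two shells at 2 mm isotropic, which lets you model the free water that contaminates the fornix and parahippocampal cingulum in older brains.

1. Use multiband 3, about 72 slices, TR around 3.5 to 4 seconds and the shortest TE available, ideally under 90 ms.
2. Acquire 32 directions at b = 1000 and 48 at b = 2000, plus eight scattered b = 0 volumes. Interleave the shells so an interrupted scan remains usable.
3. Collect three b = 0 volumes with reversed phase encoding first, for distortion correction. Everything should take about seven minutes, leaving time to resettle someone.
4. Process with QSIPrep, enabling eddy's outlier replacement and slice-to-volume correction, which is best run on a GPU. Fit tensors to the b = 1000 shell and free water models to both.

Pad heads well and pilot on two or three older volunteers. Drop to multiband 2 with fewer directions if the medial temporal signal is poor. I'd make the cingulum or uncinate primary, as the fornix remains vulnerable to partial volume. Large ventricles may dilute CSF markers as well as inflate diffusivity, so make sure the session includes a T1 and report each association with and without head-size-adjusted ventricular volume.

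If pooling with old data becomes important, keep the old protocol and add the reversed volumes, since matching b-values alone won't make values interchangeable. If people can't manage seven minutes, use just the b = 1000 shell, accepting much weaker free water estimates.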